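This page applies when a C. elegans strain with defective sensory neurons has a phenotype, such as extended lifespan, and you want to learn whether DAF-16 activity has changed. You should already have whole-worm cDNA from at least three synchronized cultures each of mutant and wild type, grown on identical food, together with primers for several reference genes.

1. Measure DAF-16-repressed genes, including dod-24, dod-17 and T24B8.5, alongside sod-3 and mtl-1, because a sensory mutant can require DAF-16 without inducing that pair.

2. Average −ΔΔCt within each class. A consistent decrease in repressed genes suggests activation even without induction.

3. Repeat in daf-16 and daf-12 nulls, comparing doubles with single nulls, because these genes have several regulators. DAF-16 dependence requires a significantly smaller effect without daf-16.

4. Revalidate for every mutant, profiling genome-wide if it is uncharacterized, since the evidence comes chiefly from young daf-10 adults.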